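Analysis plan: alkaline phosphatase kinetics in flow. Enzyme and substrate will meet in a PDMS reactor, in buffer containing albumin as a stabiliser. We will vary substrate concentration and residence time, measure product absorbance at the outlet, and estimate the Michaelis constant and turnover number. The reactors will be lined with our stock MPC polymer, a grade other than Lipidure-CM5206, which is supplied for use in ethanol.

The usual analysis takes a coated reactor to be inert and divides the maximum rate by the enzyme concentration supplied. This fails if enzyme collects on the walls, where it may lose activity or keep making product. On PDMS, Lipidure-CM5206 deposited from pure ethanol can leave albumin adsorbing as it does without treatment, while deposition from ethanol/chloroform reduces it. Whether our grade and our enzyme behave that way is unknown, so the following steps will precede any fitting.

1. We will prepare 0.5 wt% polymer in 1:9 (v/v) absolute ethanol/chloroform and confirm that our grade dissolves. Chloroform's toxicity requires a fume hood. Because it swells PDMS, a spare reactor will first receive a short exposure and be inspected for deformation and bond failure.

2. One reactor will be coated from this mixture, another from ethanol, and a third left bare. All will be dried fully and cleaned as for a kinetic run.

3. Each will receive 0.23 mg/mL FITC-BSA in culture medium for 3 h, followed by a water rinse and imaging at fixed settings.

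4. Ethanol will be accepted only if its reactor is as dim as the mixed-solvent reactor and clearly dimmer than the bare one. If it is brighter than the mixed-solvent reactor, we will take the mixture, provided that this itself improves on bare PDMS. If neither blocks, we will change polymer.

5. Albumin cannot stand in for a dilute enzyme. We will therefore compare outlet with inlet enzyme activity at the working concentration, in assay buffer, at the slowest flow. We will then rinse and perfuse substrate alone to reveal active enzyme on the walls.

We will fit initial rates to v = Vmax[S]/(Km + [S]) and calculate kcat = Vmax/[E], using only reactors with full recovery within assay precision and negligible wall activity.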